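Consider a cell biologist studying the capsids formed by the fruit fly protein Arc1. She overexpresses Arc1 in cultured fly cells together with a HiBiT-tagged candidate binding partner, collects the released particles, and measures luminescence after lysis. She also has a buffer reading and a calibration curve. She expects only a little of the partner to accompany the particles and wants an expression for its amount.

Begin with the possible sources of light. The reagents contribute B, the tag contributes S, and particles at input P contribute kP:

Raw reading = B + S + kP.

Particle-free blanks have P = 0, so they reveal nothing about k. Subtracting them leaves S + kP, which can be positive even when S is zero. For MMLV/VSV-G particles, k can be appreciable. For Arc1 it is unknown and must be measured.

That requires identically prepared particles with an untagged partner. After buffer subtraction, the untagged reading is U = kPu and the tagged reading is T = S + kPt. Eliminating k gives:

S = T − U × (Pt/Pu).

The inputs Pt and Pu must come from a tag-independent measurement, such as quantitative Arc1 immunoblotting. The algebra assumes proportionality, so read both materials together at 1:1, 1:10 and 1:100 and use the linear range.

Because k can vary between preparations, make about three untagged ones independently. Apply the calibration only when S exceeds three times their standard deviation at input Pt. Below that, the partner is undetected above particle background. Just above it, seek independent confirmation.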